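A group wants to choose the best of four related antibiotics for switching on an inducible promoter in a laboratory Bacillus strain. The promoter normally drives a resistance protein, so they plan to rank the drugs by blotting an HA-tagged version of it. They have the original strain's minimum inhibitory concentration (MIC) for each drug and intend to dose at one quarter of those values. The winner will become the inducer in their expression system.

Band intensity depends on induction and on continued protein synthesis. Let L be parent MIC divided by tagged MIC. Then:

Planned dose = parent MIC/4 = tagged MIC × L/4.

If L is 1, cells grow. If L is 8, they receive twice their MIC, and a good inducer can rank last. Close analogues can differ this much, so measure parent, tagged and knockout MICs together for all four drugs.

Dosing in fractions of the tagged MIC cancels L. Partial loss is therefore tolerable, provided each tagged MIC remains well above the knockout's.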